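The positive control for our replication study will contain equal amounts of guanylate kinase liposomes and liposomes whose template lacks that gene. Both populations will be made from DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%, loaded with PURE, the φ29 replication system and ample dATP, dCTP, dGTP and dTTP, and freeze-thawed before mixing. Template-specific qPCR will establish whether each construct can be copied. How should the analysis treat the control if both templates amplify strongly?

The kinase gene gives its template a nucleotide advantage only when replication depends on the kinase for dGTP. When dGMP is supplied instead of dGTP, producers in this membrane also support substantial copying of separately enclosed kinase-free DNA. That weakens selection and is the reason to use freshly made membranes with 30 mol% cholesterol under those conditions.

In this control, both populations receive ample dGTP at loading. Neither needs the kinase or its neighbors, so amplification of both templates is the expected outcome and gives no evidence of transfer between liposomes.

We will calculate each template's fold amplification as its copy number after incubation divided by its copy number beforehand. The two values will be reported separately, since the purpose is to confirm that each construct replicates when nucleotides are available. The kinase template will not be required to outperform the other. If both amplify, we will accept the control as successful and retain its 50/36/12/2 membrane as planned.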